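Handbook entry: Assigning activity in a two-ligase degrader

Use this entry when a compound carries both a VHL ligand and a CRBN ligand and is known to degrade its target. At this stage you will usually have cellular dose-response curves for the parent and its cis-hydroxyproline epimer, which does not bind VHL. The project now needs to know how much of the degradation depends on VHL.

1. Record matching curves as "unresolved". The epimer can accumulate to a higher intracellular level, letting its CRBN arm equal or outperform a parent that relies heavily on VHL.

2. Dose the unchanged parent in matched wild-type and VHL-knockout cells. This is the deciding experiment, because it removes the ligase without altering the molecule. Use several clones, since clonal differences can exaggerate shifts.

3. Collect time courses, because endpoints can hide slower degradation. Fit the fraction remaining to F(t) = 1 − Dmax × (1 − exp(−λt)), and find the plateau of λ against dose, omitting hook-effect doses. A lower plateau or weaker potency in the knockout shows that VHL contributes. If neither changes, it adds no detectable benefit in those cells.

4. Run the epimer in the knockout too. Both compounds now depend on CRBN, so any epimer advantage is independent of VHL.

5. Measure CRBN tracer displacement and calculate R = IC50(live)/IC50(lysed) for each compound. Equal lysed values with a lower epimer R suggest greater exposure. Evidence for this effect is limited, so establish its size and direction for each series.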